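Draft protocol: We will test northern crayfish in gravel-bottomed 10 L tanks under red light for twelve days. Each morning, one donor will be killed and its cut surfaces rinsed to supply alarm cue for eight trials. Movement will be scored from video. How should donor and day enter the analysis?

Comments: This schedule assumes that the signal cannot survive storage. Yet detection may need only one durable part of the original material. A protein complex locked around spliced RNA, for example, withstands detergent expected to strip it off.

Here, distrust of storage ties each donor to one day, so no analysis can separate them. For unknown reasons, this rinse can still alarm crayfish after about a month frozen, even at one donor per 10 L of working solution. One pool would remove donor variation and use a quarter as many animals. Results differ among labs, so verify yours.

1. Pool filtered rinse from three donors, 100 mL each.
2. Freeze daily aliquots immediately at −20°C.
3. Thaw, dilute tenfold, and use 20 mL per tank within 3.5 hours.
4. Check against water controls throughout.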